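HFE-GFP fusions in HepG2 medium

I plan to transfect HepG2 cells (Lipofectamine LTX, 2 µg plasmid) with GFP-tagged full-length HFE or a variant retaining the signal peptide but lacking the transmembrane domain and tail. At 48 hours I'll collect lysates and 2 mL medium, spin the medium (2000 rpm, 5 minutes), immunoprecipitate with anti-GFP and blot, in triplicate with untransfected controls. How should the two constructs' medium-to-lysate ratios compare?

Both constructs have a signal peptide, so both enter the endoplasmic reticulum, where they can fold and associate with the β2-microglobulin that HepG2 cells make. Full-length HFE is anchored by its transmembrane domain and should remain in the plasma membrane and internal compartments. The truncated variant has no anchor, so molecules that fold and leave the endoplasmic reticulum should be secreted and accumulate in the medium over 48 hours. Some will still be in the lysate, either in transit or held back by folding quality control.

Lipofection kills some cells, so could leaked fusion protein be mistaken for secretion? To erase or reverse the expected difference, damage would have to release as much protein as sustained secretion does, or be much worse with full-length HFE. Both constructs go into the same cells with the same reagent and DNA amount, and there is no reason to expect very different toxicity. Neither fusion is free in the cytosol, where leakage is easiest, and the spin removes detached cells and large debris. Small membrane fragments and vesicles will remain and may give a faint full-length band, but that comparison itself indicates the background from damage and shedding. With ordinary transfection losses, it should be small beside the accumulated secreted protein.

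Dividing the medium signal by the lysate signal largely allows for differences in transfection and expression, provided the same proportions of each sample are analysed. The untransfected controls will identify nonspecific bands, including those from the precipitating antibody.

The variant lacking the transmembrane domain and tail should therefore have a clearly higher medium-to-lysate ratio. It should appear in both medium and lysate, while full-length HFE-GFP should be almost entirely in the lysate, with a ratio near zero.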